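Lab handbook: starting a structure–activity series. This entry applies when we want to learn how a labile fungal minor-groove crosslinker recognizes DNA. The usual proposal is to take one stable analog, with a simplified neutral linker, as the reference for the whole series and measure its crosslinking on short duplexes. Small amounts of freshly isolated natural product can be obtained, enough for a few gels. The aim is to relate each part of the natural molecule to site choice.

1. Spend the fresh material on comparing both compounds at a site the natural product accepts and one it rejects. Testing only the accepted site can hide a reversal. A mostly cyclized colibactin analog at pH 5, for example, efficiently crosslinks GC-centered sites that bacterial colibactin at pH 7.4 almost never does.

2. Run the analog in its customary buffer and in the natural product's, with vehicle controls. Treat an altered recognition group as the first suspect for any mismatch, but shift the blame toward conditions if sharing a buffer removes it.

3. Keep doses subsaturating, because complete reaction erases differences between sites.

4. Calculate 100 × crosslinked / (crosslinked + uncrosslinked) from denaturing gel intensities. Rank within each compound so that potency is not mistaken for preference.

5. After agreement, vary central, reacting and flanking positions and map the modified bases. An empty crosslink position on the gel does not exclude adducts on one strand.

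6. Adopt the analog as the reference only when rankings and reacting bases match. Otherwise, anchor the series to the natural product.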